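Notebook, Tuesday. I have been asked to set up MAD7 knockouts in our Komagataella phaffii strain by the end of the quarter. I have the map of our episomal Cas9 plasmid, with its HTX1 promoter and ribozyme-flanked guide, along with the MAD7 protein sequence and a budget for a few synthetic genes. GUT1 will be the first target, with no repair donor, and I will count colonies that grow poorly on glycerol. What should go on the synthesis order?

Mutant colonies appear only when enough nuclease is made and reaches the nucleus, so I must choose the coding sequence and localization signal together. Copying our Cas9 design's SV40 signal would probably give me almost nothing. I'll order MAD7 ending in the host's Set7 signal instead. Even then, human optimizations range from editing a minority of colonies to editing most, so I'll copy one validated with Set7 exactly and forbid vendor reoptimization. Failing that, I'll compare several. The evidence is narrow, so I'll score 40–70 random GUT1 transformants and sequence several before trusting it.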